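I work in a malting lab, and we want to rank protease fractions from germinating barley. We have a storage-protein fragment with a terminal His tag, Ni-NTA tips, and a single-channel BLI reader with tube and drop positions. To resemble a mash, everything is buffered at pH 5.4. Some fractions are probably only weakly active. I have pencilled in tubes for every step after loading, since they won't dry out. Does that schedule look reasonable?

The detail that stands out is pH 5.4 on a nickel surface. That acidity loosens His tags, and in 250 µL intact substrate escapes steadily enough to make a dead fraction look active. In the 4 µL holder you can expect a level baseline, most likely because escaped molecules stay close and are recaptured.

Keep tubes for the 30-second starting baseline and one 60-second rinse after saturating the tip in a drop. That rinse will slope downward, which is normal. Next, give the tip 30 seconds in a fresh buffer drop, then exchange it for 4 µL of barley fraction in the same buffer. The buffer drop halts the decline and keeps the vessel-change jump out of your measurement.

Shake at 2200 rpm, load tips equally, and rank by the linear fall in nm/s over roughly seconds 2 to 10, minus a drop blank.

Evaporation is manageable below about five minutes. Support for this comes from a narrow set of conditions, so check that a boiled fraction reads flat. If it falls, remove any chelators or change the capture chemistry.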